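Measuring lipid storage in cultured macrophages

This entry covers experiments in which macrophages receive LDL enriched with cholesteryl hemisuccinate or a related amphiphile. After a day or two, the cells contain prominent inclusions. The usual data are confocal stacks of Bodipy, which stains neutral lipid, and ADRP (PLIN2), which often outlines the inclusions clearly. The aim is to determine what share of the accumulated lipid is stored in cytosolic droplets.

Test the ADRP-ringed structures themselves for a lysosomal membrane before calling them droplets. After hemisuccinate loading, convincing rings can surround lipid that other evidence places in endolysosomes, so counting rings may misassign most of it.

1. Load for 24 to 48 hours, with acetylated LDL as a true droplet control and native LDL as a baseline. Keep serum present, since native LDL otherwise causes heavy loading. Monitor viability because the hemiester is toxic.
2. Stain Bodipy, LAMP-2 and ADRP together, so that each object can be judged by both markers.
3. Draw intensity profiles in single confocal slices, because projections superimpose structures. LAMP-2 peaks on both sides of a Bodipy core indicate an endolysosome, whatever ADRP shows. Set the ring threshold so that acetylated LDL droplets remain negative.
4. Accept as droplets only objects with ADRP and no LAMP-2 ring. In each cell, divide each class's summed volume by total Bodipy volume. List double-positive and unresolved objects separately to keep them out of the droplet fraction.
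5. Confirm independently, since light microscopy can blur neighbors together. Electron microscopy shows a bilayer around dense endolysosomal contents and a monolayer around droplets. By mass spectrometry, unprocessed cholesteryl esters stay rich in linoleate like the input LDL, whereas re-esterification favors oleate. A 96-hour chase without particles substantially depletes droplets but leaves trapped lipid.
6. Treat size only as a clue, although trapped deposits tend to be several times larger in cross section.
7. If only Bodipy and ADRP are available, report "ADRP-decorated neutral lipid structures" with the compartment unassigned, noting that endolysosomes are likely after hemisuccinate loading.

The evidence rests on one cell line, one hemiester at high doses and separate marker stains. Other labs report mixed results, so use the co-stain and controls to check whether it holds in your system.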